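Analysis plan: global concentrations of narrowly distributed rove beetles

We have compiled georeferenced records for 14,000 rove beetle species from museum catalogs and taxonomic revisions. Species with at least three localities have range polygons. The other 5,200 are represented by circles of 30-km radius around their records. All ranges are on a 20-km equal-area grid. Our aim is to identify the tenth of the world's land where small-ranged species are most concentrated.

Over a third of these species have areas set by our buffer radius. Weighting by 1/A would give each single-locality beetle 35 times the weight of one occupying 100,000 km², turning collecting sites into apparent hotspots. Damping must reach the range sizes these species might really have.

We will retain all species, assign **w = 1/(A + 60,000 km²)**, where A is range area, and sum the weights per cell. The top 10% of land will count as centers.

The constant, about twenty buffer areas, is a visually chosen starting value that has not been validated against true ranges. We will therefore also map 0, 5,000, 15,000, 30,000 and 120,000 km². We will adopt the smallest value at which buffer-sized specks largely fade and small, well-documented centers persist, since excessive damping approaches plain richness. Centers sensitive to this choice will be reported.

Finally, we will compare the centers with smoothed record density and flag those that may still reflect collecting effort.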